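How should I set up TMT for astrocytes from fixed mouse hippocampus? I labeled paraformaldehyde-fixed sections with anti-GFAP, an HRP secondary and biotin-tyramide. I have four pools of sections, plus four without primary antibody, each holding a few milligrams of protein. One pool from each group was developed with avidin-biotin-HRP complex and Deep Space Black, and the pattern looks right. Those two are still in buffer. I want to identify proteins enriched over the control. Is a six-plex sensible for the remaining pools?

Best answer: Use eight channels and include the black pools. People expect avidin to block capture, but such tissue remains usable after hot SDS lysis, probably because avidin denatures while the biotin stays covalently attached. Three replicates per group instead of four would widen your 95% confidence intervals by about 30%.

Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for a full hour. Clarify, equalize protein, reduce and alkylate. Dilute to 2% SDS, capture on streptavidin beads, wash and digest on the beads. Randomize the channels and record which hold stained material.

Then confirm that each stained pool sits with its own group in a principal component analysis and a clustered heatmap. Also compare total signal before normalization, and compare stained-to-unstained log ratios with those between unstained pools. If a consistent shift exceeds that scatter, model staining as a covariate or exclude those pools. Do run these checks, because the supporting evidence is limited and small effects on individual proteins remain possible.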